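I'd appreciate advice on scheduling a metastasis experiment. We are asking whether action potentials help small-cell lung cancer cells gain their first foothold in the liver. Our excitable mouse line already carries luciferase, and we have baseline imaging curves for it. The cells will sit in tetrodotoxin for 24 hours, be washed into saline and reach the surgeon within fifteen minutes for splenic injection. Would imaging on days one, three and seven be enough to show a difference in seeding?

Change the treatment before settling the imaging days. Cells released from a day of block can become overactive, and a fast handover probably just moves that rebound into the animal. Your supposedly silent cells could produce more tumour than the controls.

Use inhibition that continues through seeding. Add the chloride channel PSAM4-GlyR to your line, and confirm by recording that uPSEM817 stops firing, which depends on the chloride gradient. Inject channel-positive or channel-negative cells, giving each group either vehicle or 0.3 mg/kg uPSEM817 intraperitoneally. Inhibition must be in place from injection onward, because starting on day three tests only outgrowth. Dosing five days a week is a starting point, but test withdrawal in culture and tighten the gaps if activity overshoots.

Beforehand, compare colonies under vehicle, continuous 1 µM tetrodotoxin and washout, with non-excitable cells as controls. Track phospho-CREB before, during and repeatedly after block to detect rebound.

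A lower early liver signal confined to the channel-plus-ligand group would support your hypothesis. Pilot this first, as the existing evidence is limited and concerns outgrowth.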